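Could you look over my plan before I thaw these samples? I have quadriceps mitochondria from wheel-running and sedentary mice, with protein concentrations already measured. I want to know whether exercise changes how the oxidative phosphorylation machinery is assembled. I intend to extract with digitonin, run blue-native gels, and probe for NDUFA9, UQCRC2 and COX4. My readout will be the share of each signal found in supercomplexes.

Your three antibodies report on Complexes I, III and IV in digitonin extracts, and blue-native PAGE suits that job. I would advise differently if you were scoring ATP synthase assembly. Coomassie can knock F1 off that enzyme and make it look incompletely built, which calls for high-resolution clear-native gels. Your readout does not involve ATP synthase, so keep your plan.

Start by titrating digitonin on spare mitochondria, trying about 4–8 g per gram of protein. This deserves the most care, because too little leaves complexes in the pellet and too much can disturb their associations. Fix one ratio and one detergent batch for both groups.

Solubilise each sample on ice for 15 minutes in your native extraction buffer, then spin for 20 minutes at 16,000 × g in the cold. To the supernatant, add glycerol to about 5% and Coomassie G-250 at about 1 g per 8 g of detergent.

Load equal protein on three 3–12% gels, one for each antibody, with runners and sedentary animals on every gel. Fill the cathode chamber with 50 mM Tricine, 15 mM bis-tris and 0.02% G-250, and the anode chamber with 50 mM bis-tris-HCl. Both should be close to pH 7.0. Begin at 100 V at 4°C, then go to 200 V after the samples have entered. About a third of the way down, change to cathode buffer with tenfold less dye to help the transfer.

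Blot onto PVDF, destain, probe, and image below saturation. Identify supercomplexes by their high apparent mass and by signals that line up across the blots. For each antibody, divide the supercomplex signal by the whole lane's signal. Finally, compare those fractions between groups, counting each mouse as one replicate.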